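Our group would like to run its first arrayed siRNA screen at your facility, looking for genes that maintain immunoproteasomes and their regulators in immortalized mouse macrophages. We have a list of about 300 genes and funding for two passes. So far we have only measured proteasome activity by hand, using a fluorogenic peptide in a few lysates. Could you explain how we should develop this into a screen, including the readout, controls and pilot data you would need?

I'd measure PA28 and LMP7 protein in every sample, by knockout-validated immunofluorescence or blot, because the usual peptide, Suc-LLVY-AMC, can miss loss of either. Macrophages can lose PA28 with little change in cleavage, and constitutive β5 replaces LMP7, leaving activity lower, similar or higher. This varies between labs and preparations, so check it in your line.

On matching plates, develop your assay into a 96-well lysis assay, using Ac-ANW-AMC for LMP7 activity and LLVY on split lysate for overall activity. Start with 10,000 cells per well, 25 nM pooled siRNA, mild digitonin lysis and 50 µM substrate, reading kinetically and normalizing to cell number.

Each plate should carry nontargeting, Psmb8, Psmb5 and Psme1 siRNAs, a lethal transfection control and epoxomicin wells. Fill the edges with medium.

Before screening, we would want to see:

- At least 70% protein knockdown with 80% viability, comparing 72 and 96 hours because proteasomes turn over slowly. Delivery is usually the hardest part, so try electroporation if lipids fail.
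- Signal that is linear with time and cell number.
- Little Ifit1 induction by transfection, since interferon raises your targets.
- Wild-type, PA28-deficient and LMP7-deficient cells in each readout, with thresholds set from their separation and scatter.
- Control plates on two days with Z′ near 0.5, then a pilot of about 30 genes.

If basal signal is weak, add low-dose IFN-γ, accepting that you will also find signaling genes.

Use your two passes as independent replicates, about five or six plates each per readout, and reserve money to confirm hits with individual siRNAs and blots, including a core alpha subunit. To get started, send us your gene list and existing traces.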